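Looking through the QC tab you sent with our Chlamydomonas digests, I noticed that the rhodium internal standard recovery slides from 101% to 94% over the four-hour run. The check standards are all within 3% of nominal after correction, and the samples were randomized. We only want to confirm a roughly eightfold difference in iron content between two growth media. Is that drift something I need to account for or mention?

No, you don't need to account for it any further. A slide from 101% to 94% over four hours is ordinary instrument drift, and correcting it is what the rhodium is there for.

- The recovery is comfortably inside usual acceptance limits, commonly around 80 to 120%.
- Check standards within 3% of nominal show that the correction worked.
- Randomizing the samples keeps any remaining drift from lining up with growth medium.

Even uncorrected, a 7% shift could only move an eightfold ratio to roughly 7.4 or 8.6, and that is with the two groups run at opposite ends of the session. Your conclusion would be the same, so there is no reason to rerun anything.

Use the corrected concentrations as they stand, without applying a second drift adjustment, and report the fold difference with the variation among your biological replicates.

The drift needs no discussion in the results, but a routine sentence in the methods is good practice. You could write: "Samples were analysed in randomized order with rhodium as the internal standard (recovery 94 to 101%), and check standards were within 3% of nominal after correction." Keep the QC tab with the raw data in case a reviewer asks for it.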